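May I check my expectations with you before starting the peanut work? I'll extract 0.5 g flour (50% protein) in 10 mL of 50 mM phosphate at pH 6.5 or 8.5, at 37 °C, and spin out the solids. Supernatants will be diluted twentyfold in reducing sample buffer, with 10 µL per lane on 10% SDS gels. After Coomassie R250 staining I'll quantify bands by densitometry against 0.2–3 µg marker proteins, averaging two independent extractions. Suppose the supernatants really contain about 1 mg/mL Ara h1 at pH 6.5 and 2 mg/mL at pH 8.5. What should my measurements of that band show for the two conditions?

I'll start with what reaches the gel. A twentyfold dilution turns 1 and 2 mg/mL into 0.05 and 0.1 µg/µL, so 10 µL carries 0.5 and 1 µg of Ara h1.

Could the stronger band saturate and compress the difference? That usually takes several micrograms in a Coomassie band. Both loads are comfortably detectable and within the 0.2–3 µg standards, so I don't expect it. Even complete extraction would give only 25 mg/mL total protein, or 12.5 µg per lane, and reduced Ara h1 runs clear of the main Ara h3 subunits, so crowding is unlikely too.

I also wonder whether Ara h1 binds dye as the markers do. A mismatch could shift the absolute values by perhaps a few tens of percent, as a rough estimate, but it would affect both extracts equally and cancel in the ratio.

I therefore expect a band near 63–65 kDa measuring about 0.5 µg at pH 6.5 and 1 µg at pH 8.5. That back-calculates to roughly 1 and 2 mg/mL, or a nominal 20 and 40 mg per gram of flour, with the twofold difference clearly visible.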